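Different fitted expansion dates might persuade you that two populations have different histories. Yet both may have expanded twice. A genetic model permitting just one expansion follows whichever signal dominates each sample, and can still pass its fit test.

Muscle imaging has a related weakness. Analysts estimate fibre width from how water moves, often fixing its unhindered diffusion rate beforehand. Set that too high and the software compensates with narrower fibres. Both methods pass an assumption's error into the answer.

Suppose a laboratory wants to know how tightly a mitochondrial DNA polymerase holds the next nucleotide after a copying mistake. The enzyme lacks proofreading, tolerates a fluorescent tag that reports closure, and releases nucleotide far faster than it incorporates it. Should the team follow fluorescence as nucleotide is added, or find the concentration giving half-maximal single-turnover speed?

The speed route presumes one binding event, much as the geneticists presume one expansion. Its midpoint, like fibre width, must absorb any mistake. In another polymerase, that midpoint can overstate the net dissociation constant roughly four- to thirteenfold despite slow chemistry and a clean curve, making binding look weak. Possibly a second nucleotide hurries the reaction along.

For the mitochondrial enzyme this is only a suspicion, but it favours starting with fluorescence. Use a dideoxy primer, which cannot be extended, and titrate from far below the speed midpoint. Then measure binding kinetics and product formation with a normal primer, and seek one model that explains all three before quoting an affinity.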